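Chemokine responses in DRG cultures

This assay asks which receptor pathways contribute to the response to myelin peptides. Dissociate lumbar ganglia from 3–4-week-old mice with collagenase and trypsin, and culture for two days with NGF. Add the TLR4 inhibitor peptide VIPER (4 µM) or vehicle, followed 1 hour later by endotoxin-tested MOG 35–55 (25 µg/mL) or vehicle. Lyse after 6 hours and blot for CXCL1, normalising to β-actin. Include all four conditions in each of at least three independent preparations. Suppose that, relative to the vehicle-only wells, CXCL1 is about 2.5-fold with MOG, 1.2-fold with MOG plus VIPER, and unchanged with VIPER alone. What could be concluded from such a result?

I would first consider what else VIPER might do. It carries a polyarginine delivery sequence, and cationic peptides can disturb membranes or signalling. Your VIPER-alone wells argue against toxicity or general suppression, although they cannot exclude a nonspecific block of induction. That block would have to remove nearly 90% of the increase while sparing basal CXCL1, which is unlikely at 4 µM, within the usual working range. A control peptide with the same tail, or a TNF challenge with and without VIPER, would check this.

The MOG preparation could also carry a stimulant. Endotoxin is the obvious candidate, since VIPER would block its effect too, but you have tested for it, and provided the level was negligible at the working dilution, that explanation is weak. Residual trifluoroacetate would be roughly tens of micromolar, too little to acidify buffered medium.

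Finally, collagenase, trypsin and axotomy can activate the cells, and NGF changes neuronal responsiveness. All wells share these treatments and two days of recovery, so they may set the baseline but would not produce this pattern.

If the result holds across preparations, you can reasonably conclude that MOG 35–55 raises cell-associated CXCL1 in these cultures largely through TLR4-dependent signalling. The remaining 1.2-fold is too small to establish a second pathway. The result would not show that MOG binds TLR4 directly or that neurons are the responding cells, because satellite glia and other cells are present. An ELISA on the medium would establish whether secretion rises too.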